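Dear student,

Seeing antithrombin stop binding to mutant cells, a hurried reader would declare their surface sugars free of 3-O-sulfate. Yet this protein recognizes that group only in certain surroundings, and most of it can remain in others.

The same reader, finding that antibodies to an HIV envelope subunit stain only the free subunit, would declare the precursor absent. But those antibodies can miss the probable precursor, for reasons still unknown. Both mistakes take a reagent's response to one form as a census of them all.

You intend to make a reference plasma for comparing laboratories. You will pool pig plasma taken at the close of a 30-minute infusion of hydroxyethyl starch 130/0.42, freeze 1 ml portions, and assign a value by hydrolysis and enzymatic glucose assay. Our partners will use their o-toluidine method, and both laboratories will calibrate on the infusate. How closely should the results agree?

Your assigned value would be another partial census. Your enzyme, like antithrombin, needs a particular structure, namely unsubstituted glucose, whereas their reagent also detects substituted units. Substitution increases in the pig, probably because the least substituted starch is broken down and excreted first. Your value would be low, and you might blame our partners for reading high.

Expect their result to exceed yours by roughly 15–30%. Although your pool is collected early, most of the increase takes place while the infusion is running, and the gap persists through four hours. Assign the pool its o-toluidine value, and never use it to rescale one method to the other. To test agreement, have each laboratory spike ice-cold blank plasma with infusate and process it immediately.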